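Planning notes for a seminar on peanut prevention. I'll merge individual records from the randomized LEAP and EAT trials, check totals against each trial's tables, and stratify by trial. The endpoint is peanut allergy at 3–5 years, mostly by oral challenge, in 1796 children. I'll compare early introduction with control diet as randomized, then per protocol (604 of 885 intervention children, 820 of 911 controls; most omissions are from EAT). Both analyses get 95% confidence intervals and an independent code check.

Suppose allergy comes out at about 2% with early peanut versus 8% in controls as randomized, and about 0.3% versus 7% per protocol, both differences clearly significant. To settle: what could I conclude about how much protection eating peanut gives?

An infant's peanut-specific T cells may meet the protein repeatedly through the gut, which favours tolerance, or through inflamed skin, which favours IgE. If mast cells are already armed when feeding starts, the child reacts, stops eating peanut and may leave the per-protocol group. Allergy can therefore cause non-adherence, and I would check whether that selection could be creating the protection.

Your figures imply roughly 18 intervention cases, with 2 among the 604 adherers and 16 among the 281 excluded. The exclusions do remove most cases, but that would also happen if feeding worked and those children ate too little. At the control rate, the whole arm would have had about 71 cases. If the excluded children gained nothing, about 55 of those belong to the adherers, against 2 observed, which is roughly 96% protection. Even if half the prevented cases came from partial feeding among the excluded, adherers would still have about 93% protection.

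To pull their protection down to 75%, adherers would need an untreated risk of only about 1.3%, and the excluded children about 22%. That is implausible when most omissions come from EAT, a general-population trial with a demanding six-food regimen, while adherers disproportionately come from high-risk LEAP. This different mix does mean you should repeat the calculation within each trial.

You could conclude that offering early peanut reduces allergy at 3–5 years by about 75%, or six percentage points, and that protection in children who can and do eat it regularly is probably around 90% or more. Selection is unlikely to explain much of that. Lead with the randomized result, and present the per-protocol 96% as approximate, since it rests on about two cases and does not apply to infants already allergic when feeding would begin.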